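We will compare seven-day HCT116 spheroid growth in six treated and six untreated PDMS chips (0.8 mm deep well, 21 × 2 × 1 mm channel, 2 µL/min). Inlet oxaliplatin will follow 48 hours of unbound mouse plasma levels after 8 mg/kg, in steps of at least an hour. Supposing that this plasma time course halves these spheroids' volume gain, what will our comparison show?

Your spheroids respond to the drug reaching the well, so I would check how closely that follows the inlet. The channel holds 42 µL, which takes 21 minutes to replace at 2 µL/min, and a central well would see a change in about half that time. Oxaliplatin diffuses 0.8 mm in roughly ten minutes. Each step will therefore be delayed and rounded over a few tens of minutes, against steps of at least an hour and a 48-hour exposure. Any tubing adds a further delay.

That rounding may trim the first peak, but drug that arrives late also leaves late, so the area under the concentration curve is essentially preserved. Platinum adducts accumulate with exposure, and growth over a week should be little affected. To erase the effect you would need substantial drug loss, which is unlikely because hydrophilic oxaliplatin partitions poorly into PDMS and one spheroid consumes very little of the supply.

I also considered whether size could hide the response, since dead cells occupy space and the well might restrict controls. Your premise is already expressed as volume gain, however, and the well opens into a 1 mm high channel, leaving room for growth. If the drug did nothing, both sets of chips should gain equally because they share the same materials and flow.

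You should see treated spheroids gain about half as much volume as untreated ones by day 7. For example, if controls quadruple, treated spheroids should reach about 2.5 times their starting volume, with a final diameter only about 15% smaller than controls.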